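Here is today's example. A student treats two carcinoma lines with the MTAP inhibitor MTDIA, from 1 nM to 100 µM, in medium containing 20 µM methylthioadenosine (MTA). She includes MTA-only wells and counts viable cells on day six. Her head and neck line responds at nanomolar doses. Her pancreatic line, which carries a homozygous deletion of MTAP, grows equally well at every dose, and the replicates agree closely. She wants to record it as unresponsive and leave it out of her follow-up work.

Can she do that? Think about when a flat curve at six days misleads us. Blocking MTAP is thought to slow growth partly by letting MTA accumulate. Some cells seem to buffer that for a while, possibly by making more of the enzyme, although that explanation rests only on a correlation. Such a line can look untouched beside a working positive control and still reach a nanomolar IC50 by day twelve. That is why we normally ask for about twelve days with added MTA before excluding a line that expresses MTAP.

Now look at her pancreatic line. Both copies of the gene are gone. There is no enzyme for the drug to inhibit, and the cells cannot make any in response to treatment. Another week would not supply the missing target, so her ordinary reading is right.

Let us finish the analysis. First, she checks that the MTA-only wells grew and were not overcrowded when she counted them. Second, for each line, she divides the viable count at every dose by the mean count in that line's MTA-only wells. Third, she plots those ratios against the logarithm of the dose, showing the spread among replicates. Fourth, she looks for the dose at which the ratio equals 0.5, which is the absolute IC50. The head and neck curve crosses that level, telling her that the compound was active. The pancreatic curve never approaches it, so she should not force a fit or extrapolate a value.

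Finally, she reports the result with its conditions. The pancreatic IC50 was not reached at 100 µM after six days with 20 µM MTA. She notes the deletion beside that entry, so that readers understand why the line does not respond, and she leaves it out of the follow-up as planned.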